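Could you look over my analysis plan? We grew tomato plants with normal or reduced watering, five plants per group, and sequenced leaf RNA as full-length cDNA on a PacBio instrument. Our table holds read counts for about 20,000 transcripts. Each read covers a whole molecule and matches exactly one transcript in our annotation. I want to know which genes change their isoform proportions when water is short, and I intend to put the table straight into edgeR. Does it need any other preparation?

Your plan is fine. Extra preparation matters when short reads fit several isoforms, because sharing them out inflates the variance of estimated counts. In that case, dividing each transcript's counts by its quantification overdispersion helps edgeR, limma and DEXSeq. It barely helps DRIMSeq and worsens rankings in satuRn, which should get raw counts. Your reads each match one transcript, so there is no assignment uncertainty to divide out.

Use edgeR 4.6 or later with limma 3.64 or later. Build a DGEList from the unchanged counts and their gene identifiers, apply filterByExpr and normLibSizes, and fit the watering design with glmQLFit. Run diffSplice with the gene identifiers and the watering coefficient. In topSplice, use t-tests for transcripts and Simes or F-tests for genes. I would stay with edgeR, since satuRn tends to detect little with five replicates.

That preference rests on short-read simulations, and results from other labs are mixed. Check that your t-test and F-test P-value histograms are flat apart from a peak near zero.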